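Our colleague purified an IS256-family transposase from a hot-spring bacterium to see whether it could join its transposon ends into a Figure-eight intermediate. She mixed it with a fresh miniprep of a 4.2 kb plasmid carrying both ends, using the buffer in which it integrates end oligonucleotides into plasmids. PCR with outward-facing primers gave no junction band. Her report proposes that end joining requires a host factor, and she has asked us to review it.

That conclusion is premature, because miniprep DNA is mostly supercoiled. A copy-out/paste-in transposase can favor supercoiled targets for integration yet join ends detectably only on linear donor. She should cut the plasmid once in the backbone, preserving both ends and their flanks, before adding the enzyme. Cutting afterward cannot recover junctions that never formed. Linear donor should be her main condition, with an equal amount of supercoiled donor alongside. Evidence for this preference comes from just one enzyme, so that pair of reactions is how she can check her own.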